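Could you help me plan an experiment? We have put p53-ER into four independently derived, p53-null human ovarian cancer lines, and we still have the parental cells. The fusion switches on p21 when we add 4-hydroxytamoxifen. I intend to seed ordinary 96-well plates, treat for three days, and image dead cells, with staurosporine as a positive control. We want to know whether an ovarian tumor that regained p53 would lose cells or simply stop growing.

Measure death mainly in 3D Matrigel, with your plates running alongside for comparison. Cells can merely arrest on plastic even though p53 both arrests and kills them in matrix and in tumors. Staurosporine won't reveal this, because it doesn't test whether the culture permits p53-driven death.

1. Suspend cells in cold Matrigel and medium, mixed 3:2. Start near 5,000 cells per well of a chambered coverslip, adjusting so control colonies stay separate. Set the gel at 37°C and cover it with medium.
2. After about 48 hours, add 100 nM 4-hydroxytamoxifen or vehicle, and refresh daily. Treat the parental cells in both formats to exclude drug toxicity.
3. After 72 hours of treatment, stain with calcein AM and ethidium homodimer. Keep the gels intact, since extraction may lose dead cells. Count several focal planes and calculate dead / (live + dead).
4. Fix parallel gels for an hour in 2% paraformaldehyde, then an hour in 1% glutaraldehyde. Quench the glutaraldehyde's autofluorescence and check the background. Permeabilize, block, and stain overnight for cleaved caspase-3, starting at 1:200.
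5. Pulse separate wells with EdU to measure arrest. For flow cytometry, dissolve the gels in cell recovery solution for 45 minutes at 4°C, then trypsinize.
6. Compare treatment with vehicle within each format for all four lines. Make sure death isn't confined to the centers of large colonies, where it can arise spontaneously.

Call it apoptosis when the dead fraction and caspase staining both rise. Arrest may accompany it. If only the gels show death, present both results, labeled by format.

The evidence comes from one mouse lung model, and other labs' findings are mixed. Your ovarian lines might die readily on plastic, which the paired formats will tell you. If you can grow xenografts, confirm with TUNEL and Ki67 staining.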